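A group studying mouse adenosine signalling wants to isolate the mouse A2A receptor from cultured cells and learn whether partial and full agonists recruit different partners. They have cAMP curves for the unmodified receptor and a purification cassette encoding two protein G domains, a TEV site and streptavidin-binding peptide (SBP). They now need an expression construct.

Place the cassette ahead of the receptor, in the order protein G domains, TEV site, SBP and full-length A2A.

The reason lies in how each measurement arises. Antagonist affinity requires an intact binding pocket, whereas cAMP also requires the cytoplasmic face to engage Gs. A tag can therefore spare one and damage the other. On human A2A, this cassette at the end of the long tail costs roughly 20-fold in agonist potency with normal antagonist affinity. On the N-terminus, short and without a signal peptide, it preserves signalling. That makes it a starting point for mouse, which still needs confirming.

Because response depends on both receptor number and coupling, first match about three stable clones to untagged controls by saturation-binding Bmax. Because saturating agonist can drive even poorly coupled receptors to a full response, next collect entire CGS21680 curves. With expression matched, R = EC50(tagged)/EC50(untagged) estimates the tag's effect. Begin purifying only when R is near one, within clonal variation, and the maxima are comparable.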